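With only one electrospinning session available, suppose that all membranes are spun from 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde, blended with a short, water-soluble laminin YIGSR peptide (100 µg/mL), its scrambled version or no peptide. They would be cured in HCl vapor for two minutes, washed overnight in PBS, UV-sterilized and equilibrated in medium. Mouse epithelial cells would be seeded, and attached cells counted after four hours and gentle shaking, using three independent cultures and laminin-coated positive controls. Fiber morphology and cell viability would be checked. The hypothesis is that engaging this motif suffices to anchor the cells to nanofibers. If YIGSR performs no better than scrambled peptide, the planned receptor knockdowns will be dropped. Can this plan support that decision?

The assay counts cells that resist shaking, and it can report on YIGSR only if the peptide is both exposed and fixed to the fiber firmly enough to bear force. The scrambled peptide covers nonspecific chemistry, morphology checks cover altered fibers, and viability checks address residual glutaraldehyde toxicity. Laminin shows that the cells can attach within four hours, but says nothing about whether the blended membranes display any peptide.

The loading is about 0.1% of polymer mass. If all of it stayed and was evenly distributed, the outermost nanometer would hold roughly 200 femtomoles per square centimeter. That could support adhesion, so dose alone does not condemn the plan, although most of the peptide would be buried.

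Retention is more doubtful. Glutaraldehyde might seem to tether the peptide, but acid curing chiefly forms acetals with the vastly more abundant hydroxyls of polyvinyl alcohol. YIGSR has no lysine, and its terminal amine is largely protonated in acid, while any simple imine formed is reversible in water. An untethered peptide of about 600 daltons should escape from swollen nanofibers well within an overnight wash, and the salt in PBS will weaken its attraction to poly(acrylic acid). Some may remain, but merely trapped peptide is a poor anchor, and peptide bound without a spacer may be inaccessible.

YIGSR and scrambled membranes could therefore perform identically because neither presents a usable ligand. Three cultures would simply repeat that failure, so the plan as written cannot justify dropping the knockdowns.

I would use the single session to spin peptide-free membranes, cure and wash them, and then couple YIGSR or its scrambled version, each with an N-terminal glycine spacer, to the poly(acrylic acid) carboxyls using EDC/NHS. Before seeding, confirm comparable surface display on fully processed spare pieces, for example with biotin-tagged peptides and streptavidin against a background without EDC. Drop the knockdowns only if YIGSR is demonstrably displayed and still does no better than scrambled peptide.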